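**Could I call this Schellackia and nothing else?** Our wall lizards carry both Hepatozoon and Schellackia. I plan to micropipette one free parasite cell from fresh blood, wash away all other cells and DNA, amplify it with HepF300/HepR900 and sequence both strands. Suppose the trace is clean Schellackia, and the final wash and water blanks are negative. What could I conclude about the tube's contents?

**Best answer:** Contamination is the usual fear with so little template, but your negative blanks would reasonably answer that.

Your plan does resemble a risky one, in which a single amplification is trusted to reveal everything present. Where templates compete, the better-copied one can drown out the rest. With blood from a co-infected lizard, these primers favour Schellackia despite being designed for Hepatozoon, so a clean trace leaves Hepatozoon unresolved.

That takes two kinds of template, however, and your tube holds one washed cell. There is no second parasite to conceal. Compare the consensus with reference sequences as usual and label that cell Schellackia. The tube needs no additional Hepatozoon test.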